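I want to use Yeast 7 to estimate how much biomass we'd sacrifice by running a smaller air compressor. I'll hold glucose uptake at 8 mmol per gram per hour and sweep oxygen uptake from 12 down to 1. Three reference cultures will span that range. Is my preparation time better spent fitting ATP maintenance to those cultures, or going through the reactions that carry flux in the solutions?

Your answer depends on how an optimum responds as one input is withdrawn. The tighter that input gets, the more a solver gains from any substitute in the network, and it can't tell a real pathway from a curation mistake. A false substitute makes the input look more dispensable than it is.

Yeast 7 contains one. A loop through the mitochondrial aspartate transport reaction r_1117 inflates growth at high glucose-to-oxygen ratios, probably by yielding energy without respiration. Your curve would be too optimistic at the low end, flattering the small compressor. Raising maintenance would pull down the well-aerated end too and leave the loop available.

Spend the time on the reactions. Alongside your constraints on glucose (r_1714) and oxygen (r_1992), both negative for uptake, use this for the whole sweep:

`model.reactions.get_by_id("r_1117").bounds = (0, 0)`

Then predict the reference cultures from their measured uptakes. If the least aerated still comes out high, fix growth at its optimum, minimize summed absolute flux, and inspect the cycles that survive. Close unsupported steps one at a time, rechecking all three cultures, before you touch maintenance.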